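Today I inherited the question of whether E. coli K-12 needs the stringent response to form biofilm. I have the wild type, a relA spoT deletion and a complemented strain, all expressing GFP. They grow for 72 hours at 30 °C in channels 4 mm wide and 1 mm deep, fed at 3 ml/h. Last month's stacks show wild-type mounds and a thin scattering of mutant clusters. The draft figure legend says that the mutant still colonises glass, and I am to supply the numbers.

Above all, I must flush every channel equally, at a higher flow, before taking the final stacks. Using 6μQ/(wh²), with the viscosity of water and my flow, width and depth, I get a wall shear stress of about 1 mPa. Clusters could sit through that without being attached. They would add proportionally far more to the mutant's signal than to the wild type's, and repeats would only reproduce the error. If the mutant read one tenth of wild type and half of that were loose, I would report a tenfold defect that was really twentyfold.

The evidence is only qualitative, with no agreed flush, so I need extra wild-type channels. I will turn up their flow in stages and take the rate and time at which floating cells are gone and biomass has stopped falling, with the mounds undamaged. I will write down minutes and ml/h, as the dial setting means nothing with different tubing.

On the day, I will save stage positions, image GFP, flush with complete medium at 30 °C and revisit those positions. Dividing the second biomass by the first gives the fraction retained.

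Next I will go back to 3 ml/h and add both SYTO 9 and propidium iodide, because dead cells also take up SYTO 9. I want the remaining biomass, the share with damaged membranes and any filaments that hint at stalled division.

My controls are an undamaged wild type, a complemented strain whose biofilm withstands the flush, and mutant growth in a flask of the same medium. That last one matters because this mutant needs amino acids supplied.

If living clusters stay, I will write "reduced biofilm formation". If they go, I will write "loosely associated cells", keeping the initial images because delicate biofilm could go too. Until then, the legend should say "residual aggregates, attachment untested".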